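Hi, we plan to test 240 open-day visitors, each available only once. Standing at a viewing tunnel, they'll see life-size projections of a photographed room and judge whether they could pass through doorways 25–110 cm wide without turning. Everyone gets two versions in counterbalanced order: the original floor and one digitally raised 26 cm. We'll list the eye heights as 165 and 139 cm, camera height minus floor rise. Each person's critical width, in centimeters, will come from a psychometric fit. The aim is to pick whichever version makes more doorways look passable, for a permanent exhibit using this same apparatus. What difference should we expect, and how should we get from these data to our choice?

People can judge a doorway's width relative to eye height because the horizon cuts its frame at eye level. Raising the floor unnoticed should enlarge apparent widths by 165/139, or about 19%, and lower the critical width by about 16%. Assuming a baseline near 50 cm, that is roughly 8 cm.

That prediction requires viewers to take the depicted floor as their own and to rely on eye height for scale. In a projection, screen distance and familiar objects offer competing information, so I expect a smaller shift, perhaps a few centimeters. This would complicate a claim about real doorways, but the exhibit uses this same apparatus, so any weakening is part of what I want to measure.

The listed eye heights belong to the camera, and visitors' own will differ. They would be the wrong denominators for body-scaled ratios. Here, however, critical widths stay in centimeters and each person is compared with themselves, so the labels never enter the calculation that decides the choice. Pairing also takes care of differences in shoulder width.

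The 25–110 cm range should bracket nearly everyone's threshold, even with the full shift. Seeing one version could anchor judgments of the other, but with order counterbalanced that should mainly shrink the difference and is unlikely to reverse it. One visit supplies both measurements, and precision is ample: even guessing a standard deviation of 10 cm for individual differences, 240 people give a 95% interval of about ±1.3 cm.

There is little risk of this design picking the wrong version by a margin that matters, so I would run it as planned. I would subtract each person's raised-floor critical width from their original-floor one and take the mean with its confidence interval. A positive difference, which I expect, selects the raised floor, since a lower threshold means more doorways look passable. A negative one selects the original, and a narrow interval around zero means either will serve.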